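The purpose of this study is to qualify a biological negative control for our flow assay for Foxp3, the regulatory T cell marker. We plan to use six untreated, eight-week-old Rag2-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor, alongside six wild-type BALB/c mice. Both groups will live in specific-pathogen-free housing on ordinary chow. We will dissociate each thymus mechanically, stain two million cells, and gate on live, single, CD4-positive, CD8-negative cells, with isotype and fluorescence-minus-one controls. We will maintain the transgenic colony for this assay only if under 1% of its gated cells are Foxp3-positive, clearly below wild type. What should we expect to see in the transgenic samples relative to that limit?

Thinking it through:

Thymic Foxp3 induction depends largely on a developing T cell recognizing self antigen fairly strongly. The DO11.10 receptor is positively selected in BALB/c mice, so there should be plenty of CD4 single-positive cells to gate, but its agonist is an ovalbumin peptide that mice do not make. The question is whether anything else could supply that stronger signal.

A second receptor is the obvious route. Ordinary DO11.10 mice rearrange endogenous alpha chains, gaining additional specificities that allow some regulatory cells to develop. That rearrangement requires Rag2, so the route is closed in these animals, and every thymocyte is left with the transgenic receptor alone.

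Could that receptor meet an agonist anyway? The mice are untreated, and ordinary chow is not normally a source of ovalbumin. Any cross-reactive food or microbial antigen would act mainly in the gut and its lymph nodes, with little effect on a thymic sample. BALB/c mice do carry endogenous superantigens, which bypass peptide specificity, but these engage beta chain families other than the V-beta-8 used by DO11.10. I see no convincing source of stimulation there.

That leaves false positives from the measurement itself. Dead cells bind antibody nonspecifically, and doublets can distort fluorescence, but both are gated out, with isotype and fluorescence-minus-one controls to guide the boundary. If even 1% of two million stained cells were recorded in the final gate, there would be 20,000 events, and reaching the limit would take 200 positives. A few dozen stray events would fall well short. Wild-type thymus, where roughly 3 to 5% of this population expresses Foxp3, will show that the stain worked, and six mice per group should readily resolve a gap that large.

I expect the transgenic samples to sit at or near staining background, comfortably under 1% and clearly below wild type, and I am very confident of that forecast. Run the study as described, since the colony should qualify as your biological negative control.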